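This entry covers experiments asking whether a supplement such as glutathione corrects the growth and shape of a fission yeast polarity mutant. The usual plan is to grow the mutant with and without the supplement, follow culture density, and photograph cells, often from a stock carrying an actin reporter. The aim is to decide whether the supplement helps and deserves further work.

Measure width in untagged cells before accepting a negative result. In hob3∆ at 30°C, with the glutathione-degrading enzyme gene dug1 deleted, glutathione narrows untagged cells to roughly normal width while Lifeact-GFP cells look unchanged. The reporter may leave little to correct, or changes may be missed without measurement. Check before extending this pattern to other mutants, reporters or supplements.

1. Prepare untagged wild type, mutant, and mutant lacking the enzyme. With dug1 intact, even untagged hob3∆ does not narrow.

2. Give every strain an untreated control, because the deletion alone corrects much of the defect.

3. Follow growth for 66 hours at 27°C in twofold glutathione dilutions from 10.7 mM. Expect the deletion to strengthen rescue around 1–3 mM. Intact glutathione is probably the active form, although healthier baseline growth or another metabolic route could explain this.

4. For shape, grow cells in liquid EMM2 with and without 1 mM glutathione for 16 hours at 30°C. Stain with calcofluor, and score width at the septum, septum shape and staining intensity separately in three biological replicates. Rescue is untreated minus treated width, so each strain supplies its own baseline.

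5. Test breakdown products in liquid and on agar, with a known auxotroph as a positive control. Cysteine rescues hob3∆ growth in liquid but fails on agar, as it does for some true cysteine auxotrophs, so plate failure cannot exclude nutrition. Losing rescue after deleting the importer shows only that uptake is needed.

6. If a conclusion rests on tagged cells, measure them identically alongside untagged cells in the deletion background, with and without supplement. Estimate masking as untagged minus tagged rescue, with a confidence interval. Should the reporter shift the baseline or response, try phalloidin on untagged cells first. Lifeact still shows large changes in actin patches.

Record a supplement as leaving shape unchanged only after measuring untagged cells with and without the enzyme.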